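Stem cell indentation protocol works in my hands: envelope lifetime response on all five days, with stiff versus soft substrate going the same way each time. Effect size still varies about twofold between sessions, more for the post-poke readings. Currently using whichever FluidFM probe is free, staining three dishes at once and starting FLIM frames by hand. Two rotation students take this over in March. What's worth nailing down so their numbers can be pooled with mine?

I'd fix the probe first, since mixing tip shapes could explain the extra scatter after the poke. Pyramids and sharpened cylinders can give similar envelope readings during a deep indentation, but withdrawing a pyramid seems to stress the cell again, so lifetime can rise further, while with a cylinder it stays level or falls slightly. I'll check that in my cells and choose one geometry (sharpened cylinders if recovery matters) and nominal stiffness, reserve a probe plus a spare, and log which is used. Each needs a measured spring constant, with deflection sensitivity redone in liquid after every mounting. Force, approach and retraction speeds, dwell and position over the nucleus stay at my current values, and indentation depth gets recorded.

Next is timing, since my manual start adds scatter on a changing signal. I'll trigger acquisition from the AFM, or record continuously and align to the force trace, with fixed baseline, hold and recovery windows. Staining should be staggered so that every dish gets the same dye exposure and wait, because Flipper's distribution changes with time.

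The written protocol should also fix temperature, medium, passage range, density, time since plating and laser power. Everyone uses one analysis script, with the same envelope region, fit model, photon threshold and exclusions for blebbing or movement. Every session includes both stiff and soft substrates in alternating order, so a day effect can't pass for a substrate effect.

Before March, I'll check the five existing days against tip shape and dish order, where recorded, then run two or three sessions with the final protocol. If the twofold spread survives, gel batch and cell state are the next suspects, though some of it may just be sampling noise. Each student then does two sessions alongside me on sister dishes, and we all analyse one shared dataset to separate handling differences from analysis differences.

For pooling, I'll use each cell's change from its own baseline and compare substrates within sessions, treating session as the replicate and checking for an operator offset. My original five days can stay as a labelled earlier batch, with their post-poke values kept separate unless I can confirm matching tip shape and timing.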